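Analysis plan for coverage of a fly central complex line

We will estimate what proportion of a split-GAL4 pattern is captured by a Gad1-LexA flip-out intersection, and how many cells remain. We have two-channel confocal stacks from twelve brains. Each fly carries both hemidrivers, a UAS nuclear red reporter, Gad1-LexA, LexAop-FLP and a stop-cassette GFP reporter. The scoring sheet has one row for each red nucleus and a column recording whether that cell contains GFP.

For each brain, we will count the red cells, R, and those among them that contain GFP, G. The captured proportion is G/R, and the remainder is R − G.

This arithmetic becomes unsafe when parent and intersection totals come from separate genotypes. An intersection may then contribute cells outside the counted parent, inflating the ratio and shrinking the difference, so neither is justified until nesting is verified. Here, both labels are read in one specimen, and a cell enters the sheet only if it carries the parent label. Every cell in G therefore belongs to R, and any cell with GFP alone affects neither number. We will divide and subtract as usual, with no additional crosses.

We will report the mean proportion and mean remainder across the twelve brains, with standard deviations and individual values. The brain is the unit of replication. Results will be described as the share of the red pattern labelled by the Gad1-LexA intersection and the number left unlabelled, with the full genotype stated.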